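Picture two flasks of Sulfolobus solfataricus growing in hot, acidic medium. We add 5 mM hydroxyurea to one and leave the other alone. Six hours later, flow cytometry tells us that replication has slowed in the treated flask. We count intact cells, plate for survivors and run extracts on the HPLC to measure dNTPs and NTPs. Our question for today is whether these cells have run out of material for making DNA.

Think about demand. Hydroxyurea spares this organism's class II ribonucleotide reductase, so unused precursors can pile up. Relative to total NTPs, expect dATP, dGTP and dTTP to double or triple, while dCTP may fall by up to half.

Yet death can lower raw amounts, and rising NTPs can lower ratios. Both resemble starvation. So compare dNTP/ΣNTP between flasks only if summed NTPs per intact cell stay constant. Otherwise, compare dNTPs per intact cell. The evidence is limited and other results are mixed, so check all four yourselves.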